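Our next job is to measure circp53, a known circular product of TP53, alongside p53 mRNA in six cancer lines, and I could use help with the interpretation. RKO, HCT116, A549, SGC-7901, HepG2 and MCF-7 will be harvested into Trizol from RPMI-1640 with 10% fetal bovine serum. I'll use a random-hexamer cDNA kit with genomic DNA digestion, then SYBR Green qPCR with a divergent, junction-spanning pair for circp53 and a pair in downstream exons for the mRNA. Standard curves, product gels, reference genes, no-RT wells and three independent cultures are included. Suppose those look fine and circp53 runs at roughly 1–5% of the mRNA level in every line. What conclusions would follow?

Your design suits this comparison. Random hexamers copy both circular and linear RNA, the divergent pair selects for the back-splice junction, and downstream primers outside the circle report the linear message. DNA digestion and clean no-RT wells deal with genomic DNA, while the standard curves account for differences in amplification efficiency.

The point to weigh is whether the junction signal could come from linear RNA, given that there is no RNase R step. Reverse transcriptase can switch templates and create apparent back-splices, which matters when claiming a new circle. Here the circle is already known, and an artefact would have to recreate its particular junction, give the expected product size and do so reproducibly at up to a twentieth of the mRNA level. That is unlikely, and a few percent of the host transcript is an ordinary abundance for a real circular RNA. I would accept the signal as circp53.

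With similar efficiencies, 1–5% corresponds to a gap of roughly four to seven cycles. The two RNAs need not be reverse-transcribed equally well, so report the percentage as approximate, but a modest bias would not reverse a difference this large. For comparisons between lines, give each RNA relative to the reference genes as well as their ratio, since a higher ratio can reflect either more circle or less mRNA. Use the three independent cultures as your replicates when judging those differences.

You could conclude that circp53 is reproducibly expressed in all six lines as a minor TP53 product, roughly 20 to 100 times less abundant than the mRNA under these growth conditions. Its presence is therefore not peculiar to one line, and you have a sound baseline for overexpression or knockdown work. Whether it is reduced relative to normal tissue, or has a function at this level, would be a question for those later studies.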